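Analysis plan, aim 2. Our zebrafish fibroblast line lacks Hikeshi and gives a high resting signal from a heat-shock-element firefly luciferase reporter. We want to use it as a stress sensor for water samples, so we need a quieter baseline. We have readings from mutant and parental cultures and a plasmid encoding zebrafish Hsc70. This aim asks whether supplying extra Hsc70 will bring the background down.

We will fuse a classical nuclear localization signal to Hsc70 and titrate it beside the unmodified protein. Abundance is unlikely to replace the missing import carrier. Unmodified Hsc70 should remain largely cytoplasmic, separated from nuclear HSF1 but free to stabilize its client luciferase, so it could make the background brighter. That direction is unconfirmed in fish, and the mechanism is unproven. At each dose, we will therefore divide reporter light by that from the same luciferase expressed constitutively in parallel wells, and accept repression only if endogenous HSF1 target transcripts also decline.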